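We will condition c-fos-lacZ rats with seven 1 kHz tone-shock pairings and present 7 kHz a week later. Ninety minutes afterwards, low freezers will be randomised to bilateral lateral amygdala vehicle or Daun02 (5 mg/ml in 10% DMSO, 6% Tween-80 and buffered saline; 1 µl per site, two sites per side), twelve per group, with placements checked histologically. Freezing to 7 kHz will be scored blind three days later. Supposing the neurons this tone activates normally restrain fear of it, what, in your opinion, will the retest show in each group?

In these rats, strongly activated neurons make β-galactosidase along with Fos, and the enzyme is abundant about ninety minutes after the stimulus. It converts Daun02 to daunorubicin, which disables or kills the cells containing it. The infusion should therefore preferentially remove neurons recruited during the 7 kHz presentation. The conditioned tone is not played in that session, so neurons responding only to 1 kHz should be largely spared, leaving the fear memory available to drive freezing.

Could Daun02 instead change freezing by damaging the lateral amygdala generally? It is a prodrug with little activity in cells lacking the enzyme, and any injury from the cannulae, infusion volume, DMSO or Tween is shared by the vehicle group. More decisively, the lateral amygdala is needed to express learned fear of tones, so broad damage would lower freezing. The prediction here is a rise. General damage could blunt that rise if it were severe, but it is not a plausible way to produce one, and nothing described gives reason to expect it to mask the effect.

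Selecting low freezers leaves plenty of room to see an increase. Their scores may drift up slightly on retesting through regression to the mean, but randomising after selection makes that common to both groups. Three days also allows the acute effects of infusion to pass, and twelve rats per group, scored blind with verified placements, is reasonable for detecting a substantial difference.

If the neurons activated by 7 kHz normally restrain fear of it, removing them should release that fear. I expect the vehicle rats to keep freezing little, near their first-test level, and the Daun02 rats to freeze clearly more than both the vehicle rats and their own earlier scores, now generalising their fear to the 7 kHz tone.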